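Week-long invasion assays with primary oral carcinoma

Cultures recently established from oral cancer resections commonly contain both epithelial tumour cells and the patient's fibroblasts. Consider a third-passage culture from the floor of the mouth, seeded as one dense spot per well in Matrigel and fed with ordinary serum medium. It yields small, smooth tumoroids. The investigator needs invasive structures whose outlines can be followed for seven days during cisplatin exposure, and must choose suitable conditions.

The customary remedy is to add collagen I, but resident fibroblasts pull on its fibres and can destroy the gel in about five days. The resulting shrinkage can pass for a drug response, and no safe collagen dose is established. The matrix should therefore be pure Matrigel at 4 mg/mL, with invasion supplied by the medium. Mix complete Endothelial Cell Growth Medium 2 with an equal volume of filtered medium conditioned by cancer-associated fibroblasts. Because supporting evidence is limited, follow untreated wells from each isolate for the whole week to confirm stability.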